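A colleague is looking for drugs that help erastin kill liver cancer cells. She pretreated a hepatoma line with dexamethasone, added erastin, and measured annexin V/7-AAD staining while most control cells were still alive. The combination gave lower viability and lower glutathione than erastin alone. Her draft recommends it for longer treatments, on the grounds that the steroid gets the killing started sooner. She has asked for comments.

The data support sensitization at the time sampled, but the recommendation assumes that the lead will last. In kidney tubular cells, dexamethasone can hasten early erastin death and still leave more cells alive several hours later. The likely reason is that its receptor induces ferritin and lowers reactive iron, eventually offsetting the shortage of glutathione. That pattern rests on one renal line and may not hold in hepatoma cells, but here it would mean protecting the cells she hopes to kill.

She should repeat the same pretreatment and harvest at intervals until erastin alone has killed most cells. Within each replicate and harvest, she should divide the double-negative fraction for the combination by that for vehicle plus erastin. A ratio that stays below 1 supports her proposal. A shift from below 1 to above 1, backed by a treatment-by-time interaction, shows reversal.

I would also request early and late measurements of ferritin and labile iron, with dexamethasone-only controls. If protection emerges, she should confirm it by LDH release and use ferritin knockdown to test the explanation.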